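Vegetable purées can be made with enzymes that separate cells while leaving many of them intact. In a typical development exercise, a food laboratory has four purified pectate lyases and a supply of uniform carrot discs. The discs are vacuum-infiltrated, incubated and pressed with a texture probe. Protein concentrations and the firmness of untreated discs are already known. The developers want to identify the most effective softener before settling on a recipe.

Because the recipe remains open, each enzyme should be judged at the pH where it works best. Soaking all discs in one solution confuses softening ability with suitability to that solution, and can eliminate a useful enzyme altogether.

1. Establish a pH profile for every candidate, since everything else depends on it. Use 50 mM acetate, MES, Tris and glycine from around pH 3.8 to 10, letting the ranges overlap so that buffer effects show. To 190 µL of buffer with 0.2% polygalacturonate and 0.1 mM calcium chloride, add 10 µL of desalted enzyme.
2. Monitor the mixture and its blank at 235 nm. With a corrected slope of s per minute and a light path of l centimeters, product forms at s/(4.6 × l) µmol per milliliter per minute.
3. Transfer each enzyme by dialysis to the pH of its highest rate, or the nearest one it survives. Phosphate is unsuitable because it removes calcium from solution. Spin out any precipitate and repeat the protein and activity measurements.
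4. Equalize calcium, and begin with a single protein concentration in the range of 0.3 to 0.5 mg/mL. Reduce it if all discs disintegrate.
5. For each enzyme, treat neighboring slices with active protein, its final dialysate alone, or inactive protein, preferably a catalytically dead form. Buffer can change firmness by itself. When it does, use a lower strength or less extreme pH.
6. Measure firmness relative to the matched slices at roughly five hours, then daily for up to a week while controls remain sound. Record drying and discoloration separately.
7. Check poor softeners for surviving activity, and list every result with its pH.

The reasoning draws on scant evidence from leaves, so verify it in carrot with an additional series in one buffer. That series alone suffices when profiles are alike, as they may be among the usually alkaline fungal enzymes. Once the recipe's pH is fixed, compare the candidates again in the actual product.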